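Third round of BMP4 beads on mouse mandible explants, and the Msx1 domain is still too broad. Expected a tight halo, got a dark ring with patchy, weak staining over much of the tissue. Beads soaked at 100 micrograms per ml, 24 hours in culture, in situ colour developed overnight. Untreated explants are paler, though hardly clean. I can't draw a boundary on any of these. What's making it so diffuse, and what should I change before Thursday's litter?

My best bet is that the dark ring is your real halo and the patchy stain is background from overnight development, since untreated explants have it too. In order of likelihood, I'd address these causes:

1. The colour is overdeveloped. Check every 30 minutes and stop all samples together once the ring is clear, often within a few hours. If controls remain dirty, halve the probe, lengthen the hot and post-antibody washes, and add 2 mM levamisole.
2. Some staining is endogenous Msx1. It is normally expressed in distal mandibular mesenchyme and maintained by epithelium. Place beads proximally, or use isolated mesenchyme if your question allows.
3. BMP4 is spreading too far. Your concentration is commonly used, but carryover could explain why treated explants are darker. Rinse beads briefly in PBS, transfer them with minimal liquid, and compare 10, 30 and 100 micrograms per ml.

Before Thursday, run any spare fixed explants with antisense, sense and no probe. Staining without probe implicates the antibody or endogenous phosphatase, sense staining suggests nonspecific binding, and a reproducible antisense-only pattern suggests real expression.

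On Thursday, keep the 24 hour culture and put a BSA bead in the opposite half of each mandible, cultured separately. If boundaries remain unclear, section through the bead or use HCR, and measure where intensity falls to control levels.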